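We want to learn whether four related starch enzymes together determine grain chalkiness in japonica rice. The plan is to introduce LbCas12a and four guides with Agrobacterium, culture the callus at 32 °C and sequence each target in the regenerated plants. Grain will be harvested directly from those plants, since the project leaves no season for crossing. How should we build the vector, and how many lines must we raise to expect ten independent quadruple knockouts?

Work backward from the grain. A surviving functional allele may mask the phenotype, so a useful plant needs all eight alleles disabled. If a fraction f of lines is biallelic at all four sites, and a fraction q of those is fertile with only disabling alleles, N lines yield about N × f × q useful plants. To expect ten, you need N = 10/(f × q).

Halving f therefore doubles the work, and f depends strongly on guide layout. A compact array seems sufficient because Cas12a cuts out its own guides. Yet with ribozymes only at its ends, it can edit poorly even under its own strong Pol II promoter. A dedicated cassette with ribozymes around each guide gives nearly complete biallelic editing at four targets. That ranking comes from one guide set, and labs differ in what they find, so measure f before budgeting on it.

1. Give the guides a maize ubiquitin promoter separate from the nuclease cassette. Place each crRNA between hammerhead and HDV ribozymes, and join the units in tandem by Golden Gate assembly.
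2. Put the same spacers into a compact array, since changing guides could change the ranking.
3. Transform the two side by side and recover 30–60 independent lines apiece.
4. Genotype all four sites and confirm by sequencing. For each design, divide the number of lines biallelic throughout by the number tested to obtain f.
5. If both values are poor, test each guide alone and check the nuclease and temperature.
6. Estimate q from the allele sequences and seed set, remembering that an in-frame edit may preserve function. Then calculate N.

Qualifying plants from either vector count toward your ten. If you need more, make them with the per-guide cassette when its f is clearly higher, or with the array when it matches or exceeds it.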